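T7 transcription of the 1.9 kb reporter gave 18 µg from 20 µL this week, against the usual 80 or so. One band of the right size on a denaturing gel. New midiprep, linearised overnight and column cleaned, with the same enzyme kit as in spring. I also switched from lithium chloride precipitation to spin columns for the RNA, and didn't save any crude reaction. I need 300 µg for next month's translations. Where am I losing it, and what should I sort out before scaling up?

My best bet is the spin column, since some hold only 10 to 25 µg. Check its rating, then run one reaction, save 1 µL crude, and split the rest between column and LiCl. Compare equivalent fractions on a gel.

- If only the column sample is weak, return to LiCl (2.5 M, 30 minutes at −20 °C) or use larger columns and elute twice.
- If the crude is weak too, run the kit's control template. A good control implicates your DNA, so check its concentration on a gel, ethanol precipitate it and use 1 µg per 20 µL.
- If the control also fails, try fresh DTT and NTPs, then new enzyme.

Once yields recover, five or six 20 µL reactions will cover 300 µg comfortably. Assemble them at room temperature, because cold spermidine precipitates DNA.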